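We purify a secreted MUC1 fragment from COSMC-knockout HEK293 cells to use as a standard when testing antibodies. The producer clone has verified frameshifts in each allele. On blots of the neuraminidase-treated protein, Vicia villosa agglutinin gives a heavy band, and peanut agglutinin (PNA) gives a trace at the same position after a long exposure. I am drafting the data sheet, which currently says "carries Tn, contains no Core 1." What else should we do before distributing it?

That label could promise the absence of a glycan your standard actually carries. Despite the frameshifts, the supposed pseudogene COSMC2 appears able to chaperone a little C1GALT1, so the trace may be genuine Core 1.

Produce the fragment in C1GALT1-knockout cells too, and blot equal, neuraminidase-treated amounts together at the long exposure. Extra PNA binding in your batch points to residual Core 1, although establishing its amount takes mass spectrometry. Meanwhile, write "Core 1 strongly reduced." If users need it absent, distribute verified material from the synthase knockout.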